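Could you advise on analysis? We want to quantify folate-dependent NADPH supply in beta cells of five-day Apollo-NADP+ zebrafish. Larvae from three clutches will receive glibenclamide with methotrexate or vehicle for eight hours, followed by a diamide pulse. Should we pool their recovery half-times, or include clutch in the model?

Before choosing a model, consider how long your blocker is present. Over hours, secondary actions can become part of the measured difference. In autophagy assays, extended drug treatment can shift fluorescent spot counts even in mutants lacking autophagy, possibly by disturbing something else.

Your secondary target is possibly NAD kinase. Inhibiting it could prevent the stress-induced NADP+ surplus that a folate block leaves oxidised, so either analysis would miss the contribution.

Eight-hour co-treatment abolishes the effect. Maintain 20 µM glibenclamide throughout, but give 50 µM methotrexate only during the eighth hour. That depresses the plateau without measurably changing half-time. Include clutch, let the fitted plateau vary freely, and make your outcome the end-of-washout anisotropy minus baseline.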